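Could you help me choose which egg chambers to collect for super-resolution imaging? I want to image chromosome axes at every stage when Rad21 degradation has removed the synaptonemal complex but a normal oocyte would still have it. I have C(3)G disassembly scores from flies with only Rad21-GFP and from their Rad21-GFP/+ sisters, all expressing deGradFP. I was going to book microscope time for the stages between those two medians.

That window could close too early and miss about half the interval you want. The sisters also lose incorporated cohesin, which can hasten disassembly despite their normal allele, so regard them as partially depleted.

Before booking, score females matching your experimental Rad21 genotype but lacking the degrader. Collect from the fully depleted group's median disassembly stage up to the median of these undegraded controls, and image both genotypes. Reports from different labs disagree, so also score degrader-free Rad21-GFP/+ females to see whether your original reference had shifted.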